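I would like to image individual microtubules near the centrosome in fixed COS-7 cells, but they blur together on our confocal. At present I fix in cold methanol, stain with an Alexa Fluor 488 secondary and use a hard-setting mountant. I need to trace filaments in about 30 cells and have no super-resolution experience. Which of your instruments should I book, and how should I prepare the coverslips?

Book the STED, with an assisted first session. It works much like a confocal, typically resolves 50 to 70 nm and should cover 30 cells in two or three sessions. SIM is faster, but its roughly 110 nm resolution will leave many central filaments merged. dSTORM reaches 20 to 30 nm but takes much more time and practice.

Grow the cells sparsely on #1.5H coverslips and replace methanol with glutaraldehyde, which preserves continuous filaments better. Extract for 60 seconds at 37 °C in cytoskeleton buffer containing 0.3% glutaraldehyde and 0.25% Triton X-100, then fix in 2% glutaraldehyde for ten minutes. Avoid cold rinses beforehand, since they depolymerize microtubules. Quench in fresh 0.1% sodium borohydride for seven minutes, wash and block in 3% BSA.

Stain with an alpha-tubulin antibody such as DM1A at about 1:500, then a STAR RED or STAR 635P secondary at 1:200 for 775 nm depletion. Use a non-hardening glycerol mountant and seal the edges, since hard-setting media flatten cells.

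Bring two test coverslips first, and start with 20 nm pixels and short stacks around the centrosome. The innermost core may remain unresolved. If you need to trace into it, ultrastructure expansion microscopy gives about fourfold enlargement and can be combined with STED.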